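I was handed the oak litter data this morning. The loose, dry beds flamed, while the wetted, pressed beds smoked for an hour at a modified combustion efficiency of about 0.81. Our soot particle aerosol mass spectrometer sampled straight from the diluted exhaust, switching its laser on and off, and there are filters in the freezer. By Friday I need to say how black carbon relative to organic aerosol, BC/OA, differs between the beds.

Above all, I must build BC from C₁⁺ through C₄⁺ alone, for both kinds of bed. In the wet runs, the laser probably turns some organics into refractory carbon, and counting every cluster could put me an order of magnitude high. Even my habitual five-ion sum won't do, since C₅⁺ carries more of the excess than any other ion. Could I subtract the laser-off spectra? No, the extra carbon only appears with the laser on.

So I'll tie C₁⁺ to C₃⁺ using our calibrant's ratio, add the four nitrate-equivalent signals, and divide by collection efficiency times a relative ionization efficiency recalculated for those ions. My OA must come from matching laser-on periods.

I'll still fit out to C₂₅⁺, keeping C₂H₄O₂⁺ apart from C₅⁺, to see whether the excluded share climbs toward 0.9 as combustion efficiency falls.

Charring is unproven, and I can't assume the cutoff transfers to our instrument. I'll send the filters for thermal-optical elemental and organic carbon, correct OC for adsorbed vapor, and compare both versions of BC/OA with EC/(1.8 × OC).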